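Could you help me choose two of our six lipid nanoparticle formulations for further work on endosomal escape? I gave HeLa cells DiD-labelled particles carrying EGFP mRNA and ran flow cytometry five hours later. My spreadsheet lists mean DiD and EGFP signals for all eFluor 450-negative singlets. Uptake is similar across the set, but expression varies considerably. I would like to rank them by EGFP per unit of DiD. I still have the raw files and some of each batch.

Establish which cells enter that ratio first. Nanoparticles can produce damaged cells with almost normal uptake and hardly any expression, and eFluor 450 may pass about half of them. A harsh formulation would then score as a poor escaper.

1. Remove debris and doublets, and compare each formulation's forward and side scatter with untreated cells. Gate any population with reduced forward scatter separately.
2. Display the DiD-positive, EGFP-negative events on those plots.
3. Repeat the treatment. Stain unfixed cells with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, in the dark at room temperature. Dilute with that buffer and acquire unwashed. Low-scatter, stain-positive cells count as damaged.
4. Calculate your ratio using only stain-negative cells in the main population.
5. Beside the ranking, list each population's frequency, absolute count, uptake and expression, so that a toxic formulation cannot win unnoticed.

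Evidence for the dye's shortfall is limited to HeLa cells at a 1:2,500 dilution. If your scatter is unchanged and the stains agree on treated cells, use your existing spreadsheet.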